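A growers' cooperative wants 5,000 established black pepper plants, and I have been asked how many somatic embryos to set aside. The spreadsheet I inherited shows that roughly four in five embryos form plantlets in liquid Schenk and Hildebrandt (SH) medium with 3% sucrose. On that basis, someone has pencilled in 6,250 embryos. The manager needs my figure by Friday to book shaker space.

I should replace all the conversion sucrose with 30 g/L glucose in hormone-free liquid SH, then size the order on hardened plants. The pencilled figure ignores deaths after potting. Sucrose leaves taproots weak, so we could deliver only about half the order, whereas glucose plantlets root strongly and nearly all establish. My formula is embryos = 5,000 ÷ (conversion fraction × survival fraction). Since the evidence comes from controlled rooms, Friday's figure stays provisional until I have taken at least three flasks per sugar through our own greenhouse.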